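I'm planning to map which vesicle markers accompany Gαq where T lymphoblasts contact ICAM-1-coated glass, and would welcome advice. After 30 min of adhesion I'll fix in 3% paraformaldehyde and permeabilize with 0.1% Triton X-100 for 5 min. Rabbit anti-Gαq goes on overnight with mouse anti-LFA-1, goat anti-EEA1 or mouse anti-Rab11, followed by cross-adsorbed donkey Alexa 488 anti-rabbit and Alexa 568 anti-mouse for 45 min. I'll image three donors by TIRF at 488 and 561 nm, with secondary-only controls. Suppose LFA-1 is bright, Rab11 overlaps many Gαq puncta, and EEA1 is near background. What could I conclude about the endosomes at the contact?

Each marker needs a fluorescent secondary that recognises its primary. Your anti-rabbit detects Gαq, and your anti-mouse detects LFA-1 and Rab11, but the EEA1 antibody is goat and there is no anti-goat in the mixture. A cross-adsorbed donkey anti-mouse should bind very little goat IgG, so that channel will be near background however much EEA1 is present. The secondary-only controls will look clean and cannot reveal this, while bright LFA-1 validates only the mouse detection route.

EEA1 could also be lost during preparation, since it is a peripheral membrane protein, or lie beyond the roughly 100–200 nm TIRF field. Near-complete extraction is unlikely after paraformaldehyde fixation and such brief, mild Triton treatment. Depth is a real limit on interpretation, but it can be assessed only once the stain works.

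The Rab11 result is unaffected by the missing secondary. In a small, crowded contact some puncta will overlap by chance, so check that the overlap exceeds that obtained after shifting one channel within the cell footprint.

With that check, you could conclude that some Gαq lies on or very near Rab11-positive compartments close to the contact, consistent with recycling endosomes. You could conclude nothing about early endosomes, including that they are absent or that Gαq prefers recycling endosomes. Use a cross-adsorbed donkey Alexa 568 anti-goat for the EEA1 samples, avoiding goat serum in the block, or switch to a validated mouse anti-EEA1. Then confirm EEA1 puncta deeper in the same cells by widefield or confocal imaging. If those are clear while TIRF remains dark, you can reasonably say that EEA1-positive endosomes are scarce next to the contact membrane.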